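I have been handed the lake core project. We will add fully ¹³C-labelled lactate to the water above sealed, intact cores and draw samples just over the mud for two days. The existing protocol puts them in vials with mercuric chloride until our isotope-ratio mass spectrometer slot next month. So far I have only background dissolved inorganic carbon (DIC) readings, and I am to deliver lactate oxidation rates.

A hasty rate could credit the cores with CO₂ made inside my vials, because cells may survive mercury and keep consuming lactate. I need a separate record of what had disappeared at sampling.

I will therefore freeze an unpoisoned split immediately at every draw, starting at zero, and measure its labelled lactate. With three labelled carbons, my test is [DIC] × (observed − natural ¹³C atom fraction) ≤ 3 × labelled lactate lost. I will discard and report vials failing beyond combined measurement error. Passing will not rule out slight inflation, since lactate also enters mud and biomass.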